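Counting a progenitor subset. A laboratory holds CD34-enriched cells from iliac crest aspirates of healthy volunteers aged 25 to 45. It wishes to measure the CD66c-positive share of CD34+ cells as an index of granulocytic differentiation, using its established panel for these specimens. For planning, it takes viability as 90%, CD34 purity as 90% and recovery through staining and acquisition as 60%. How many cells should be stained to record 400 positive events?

The calculation depends on a sensible expected frequency, which in turn depends on the tissue. In second-trimester fetal liver, CD66c and CD33 are widespread on CD34+ cells. There, neither can be taken to indicate commitment or used for depletion until it has been mapped against stem cell markers. These aspirates are adult marrow, the tissue in which the conventional interpretation applies, and the panel is already established for them. CD66c can be treated as marking a small granulocytic subset, and ordinary counting practice is sufficient.

First, choose a planning frequency from the low end of the laboratory's own range. A few percent is reasonable, and this example assumes 2%.

Second, divide the desired number of events by the product of gate frequency, viability, purity and recovery:

Starting cells = 400/(0.02 × 0.90 × 0.90 × 0.60), or about 41,000.

Staining 50,000 cells leaves a modest margin. Set aside additional cells for controls.

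Third, block Fc receptors and stain with the titrated panel and a viability dye. Prepare single-stain compensation controls and a fluorescence-minus-one tube for CD66c.

Fourth, exclude debris, doublets and dead cells, and then select CD34+ events. Position the CD66c boundary using the control tube, and acquire until at least 400 events lie above it.

Fifth, divide the positive count by the total live CD34+ count and report the percentage for each volunteer. The relative counting error for a rare population is approximately 1/√n, so 400 events give about 5%. If a sample runs out early, report the number obtained with its wider uncertainty.

The result may be read in the usual way, as a phenotypic index of granulocytic differentiation. No additional mapping experiment is needed before the work begins.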